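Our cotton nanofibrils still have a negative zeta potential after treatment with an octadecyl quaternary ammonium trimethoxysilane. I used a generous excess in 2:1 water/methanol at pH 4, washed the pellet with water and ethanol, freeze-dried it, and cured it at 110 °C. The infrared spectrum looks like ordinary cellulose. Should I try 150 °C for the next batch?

Run the reaction at pH 8 and leave the oven setting alone. Your washes probably removed uncondensed silane, leaving nothing for extra heat to fix. Hydrolyze fresh silane for two hours at pH 8, add the fibrils, correct the pH, and stir for a day at room temperature. This appears to let condensation precede washing. Then wash, dry, and cure as before. Success means that ethanol-washed fibrils read positive while untreated ones read negative. Expect some aggregates in exchange, and look for them by electron microscopy.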